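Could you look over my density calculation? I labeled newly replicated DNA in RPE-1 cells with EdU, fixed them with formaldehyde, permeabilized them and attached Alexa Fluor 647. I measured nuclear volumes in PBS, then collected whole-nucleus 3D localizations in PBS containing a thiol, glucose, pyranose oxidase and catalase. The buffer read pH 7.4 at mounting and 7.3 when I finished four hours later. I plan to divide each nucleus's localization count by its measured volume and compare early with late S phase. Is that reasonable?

Yes, use N/V, with N the localization count and V the volume you measured. The PBS volume becomes misleading when fixed nuclei are moved suddenly to around pH 3.6, as is sometimes done to make DNA dyes blink. They can then shrink by roughly 40% within minutes. Your buffer stayed neutral throughout, as expected with pyranose oxidase, which does not acidify it. You therefore have no acid contraction to correct for. Calculate the density for each nucleus, keep labeling and acquisition settings matched, and compare the two groups as planned.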